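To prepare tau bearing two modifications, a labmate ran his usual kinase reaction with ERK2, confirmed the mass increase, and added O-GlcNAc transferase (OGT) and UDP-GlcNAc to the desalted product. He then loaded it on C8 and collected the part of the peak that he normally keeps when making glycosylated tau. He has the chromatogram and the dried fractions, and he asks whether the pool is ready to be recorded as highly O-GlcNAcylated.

The tau was already phosphorylated when it reached the column. His collection window works for unphosphorylated protein, but phosphate removes any detectable sorting by sugar content, probably because the phosphoforms spread over the small shift involved. His pool is likely no richer than the crude mixture. He can check by comparing fractions, and should keep them all.

For a richer batch, he should move ERK2 to the end. He should give fresh tau three days with OGT, heat and centrifuge it, and fractionate it finely on C8. Dividing the MALDI-TOF mass increase by 203 Da identifies the fractions with the most sugars. The remainder should be lyophilized, desalted into ammonium bicarbonate, lyophilized again and sent through another round. He can then desalt the combined enriched pools and phosphorylate them at 100 µM for five hours at 37°C.

This sacrifices a modest boost in glycosylation, about 1.4-fold, while leaving the total phosphate almost unchanged. The overall improvement is not well established, so he should measure occupancy before labeling either batch.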